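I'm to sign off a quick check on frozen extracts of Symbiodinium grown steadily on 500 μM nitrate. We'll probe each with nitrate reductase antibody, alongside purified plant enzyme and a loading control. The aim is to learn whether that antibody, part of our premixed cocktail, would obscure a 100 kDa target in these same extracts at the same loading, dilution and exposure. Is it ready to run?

These cells were accustomed to a constant supply, and such cells can use an enzyme without displaying much of it, perhaps because a little is enough. Nitrate reductase may well be invisible here. That would mislead me if I took a blank to mean no assimilation, or relied on these lanes to show that the assay worked.

But I'm asking only how much signal this antibody contributes in these very extracts. A band too faint to detect can't obscure its neighbour, and the plant enzyme will show whether detection worked. Either result answers the question, so I'll run the check as written.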